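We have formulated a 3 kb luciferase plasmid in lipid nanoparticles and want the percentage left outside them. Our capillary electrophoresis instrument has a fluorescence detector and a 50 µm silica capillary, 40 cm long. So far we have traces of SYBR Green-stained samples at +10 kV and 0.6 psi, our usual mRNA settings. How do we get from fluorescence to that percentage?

Begin with what sets arrival time:

velocity = pressure-driven velocity + (electroosmotic mobility + electrophoretic mobility) × field.

The dye apparently enters intact particles, so both they and free plasmid fluoresce. At pH 8, both also have mobilities near −4 × 10⁻⁸ m²/V·s. Their peaks therefore overlap at your settings, even though free mRNA resolves.

The remedy is empirical, because this equation does not predict it. Suppress electroosmotic flow with a dynamic neutral coating and apply **−10 kV with 0.6 psi forward pressure**. Free DNA now arrives well before the particles, possibly because they occupy different streamlines. The evidence is limited, so check that added plasmid enlarges the early peak proportionally.

Next, area equals concentration times a response factor. Shielded DNA responds more weakly, so area fractions exaggerate free DNA. Obtain the total by releasing an aliquot's cargo with propanol for ten minutes before staining, choosing a level within 10–50% where release plateaus. Calibrate both early peaks against matrix-matched plasmid standards and correct for dilution. Then:

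percent free = 100 × free concentration / total concentration.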